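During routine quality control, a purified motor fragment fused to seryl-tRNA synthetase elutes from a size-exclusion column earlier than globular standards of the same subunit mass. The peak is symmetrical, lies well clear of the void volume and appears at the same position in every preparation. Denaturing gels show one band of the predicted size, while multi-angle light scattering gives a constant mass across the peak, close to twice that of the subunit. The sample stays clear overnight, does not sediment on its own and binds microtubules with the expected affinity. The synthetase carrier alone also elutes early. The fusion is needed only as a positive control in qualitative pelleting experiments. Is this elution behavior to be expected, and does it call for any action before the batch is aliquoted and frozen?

Yes, this is expected, and you can aliquot and freeze the batch without further work.

- Seryl-tRNA synthetase is a natural homodimer, which explains the doubled mass and the early elution of the carrier alone.
- Its projecting coiled coils make the fusion elongated, so it can run ahead of even a globular protein of the dimer's mass.
- The symmetrical peak, constant mass and lack of sedimentation indicate a uniform, soluble preparation, and the binding shows that it works.

Snap-freeze single-use aliquots, store them at −80 °C and note whether the concentration refers to subunits or dimers. When you use one, give it the usual clearing spin and include a tube without microtubules.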